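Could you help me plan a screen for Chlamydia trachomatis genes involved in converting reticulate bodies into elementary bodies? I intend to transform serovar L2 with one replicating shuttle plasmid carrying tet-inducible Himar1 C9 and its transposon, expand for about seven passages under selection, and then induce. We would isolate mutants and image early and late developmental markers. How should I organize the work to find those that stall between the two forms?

Change the transposase before you plan the imaging. In at least one C. trachomatis strain, transformants with C9 and its transposon on one replicating plasmid die out in roughly four to six selected passages, with no inducer present. Your seven-passage expansion could leave nothing to screen.

Restore glutamine 131 to give the E137K single mutant, whose transformants expand and yield chromosomal insertions. Express it from the tet promoter with riboswitch A.

Take a few independent, uninduced lines through all seven passages beside a healthy empty-vector line, selecting for the backbone marker and counting inclusions each time. If only the transposase lines dwindle, repeat with a weaker enzyme. If they keep pace, add 2 mM theophylline and 10 ng/ml anhydrotetracycline at 24 hours post-infection, and confirm that this gives more distinct chromosomal insertions than no induction.

Then scale up, isolate clones and map their insertions. Image each beside the parent over a full cycle, and follow up the E137K-derived mutants that replicate normally but turn on late markers poorly.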